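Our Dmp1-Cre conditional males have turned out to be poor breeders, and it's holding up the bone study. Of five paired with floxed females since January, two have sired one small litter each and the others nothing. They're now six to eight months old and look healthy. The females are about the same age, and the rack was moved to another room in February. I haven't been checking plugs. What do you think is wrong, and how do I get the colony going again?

Most likely the problem is ageing breeders, especially the females, made worse by the room move. Females first mated at several months old often breed poorly. Dmp1-Cre isn't known for male infertility, though your deletion could contribute.

Give each of your best males, including both sires, two females aged 8 to 12 weeks, in his own cage. Use floxed females if possible, and give one or two males proven wild-type females as a fertility test. Check plugs early each morning for a week, then weigh the females 10 to 12 days after plugging.

- Pregnancies implicate the old females, so replace them.
- No plugs suggests poor libido or trouble mounting. Check gait, teeth and penis, and use younger males.
- Repeated plugs without pregnancy call for sperm counts and testis histology. If your gene affects phosphate handling, measure serum phosphate too.
- Pregnancies without surviving pups suggest fetal loss or cannibalism, so add nesting material and minimise disturbance.

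Ask the facility about night lighting, vibration and whether neighbouring colonies also slowed after February.

In parallel, breed from Cre-positive, flox-heterozygous males, or Cre-positive females with floxed males, genotyping for the deleted allele to catch germline recombination. Keep any Cre-positive pups, and if there are no pregnancies within a month, arrange sperm freezing and IVF before these males get older.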